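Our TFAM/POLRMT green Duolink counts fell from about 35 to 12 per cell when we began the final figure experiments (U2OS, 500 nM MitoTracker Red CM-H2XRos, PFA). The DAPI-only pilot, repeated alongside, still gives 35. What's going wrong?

The MitoTracker step is the likely cause. CM-H2XRos at 500 nM can lower green Duolink counts, and the parallel pilot clears your kit and antibodies. The mechanism is uncertain. The dye could impair mitochondrial function, interfere with antibody binding or hide spots, or the loading conditions, especially serum-free medium, may be stressing the cells.

For the final figure, seed two sets of coverslips per condition and take them through the PLA together. Count spots on the dye-free set, using whole-cell z-stacks. Use the MitoTracker set to show location in single planes, and to check that mitochondrial content is similar between conditions (use immunofluorescence if membrane potential differs). Don't pool or rescale the 500 nM counts. Dye uptake depends on membrane potential, so the loss may differ between groups.

Check your existing raw green images too. Mitochondria-shaped haze or faint uncounted spots suggest a detection problem, so scan sequentially, narrow the green window to about 500 to 540 nm and recheck the threshold. If you now count only within a mitochondrial mask, compare whole-cell counts too.

If you need count and location from the same cell, run no dye, a DMSO mock loading, and 50, 100 and 500 nM dye side by side. A drop in the mock implicates handling, while a dose-dependent drop implicates the dye. You could also try ordinary CMXRos at 25 to 100 nM for 15 to 30 minutes, or stain TOM20 after the PLA with a directly conjugated far-red antibody. Whichever you choose, confirm with identical imaging that it matches unstained counts in every condition.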